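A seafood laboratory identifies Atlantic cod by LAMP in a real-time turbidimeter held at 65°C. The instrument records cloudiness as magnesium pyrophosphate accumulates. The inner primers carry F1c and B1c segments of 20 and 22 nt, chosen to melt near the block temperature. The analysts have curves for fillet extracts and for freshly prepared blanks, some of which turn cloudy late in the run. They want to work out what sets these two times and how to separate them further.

Screen inner primers with F1c and B1c both shortened from their 5′ ends, to roughly 17, 15-16, 14 and 12 nt (segment Tm about 57, 52, 47 and 40°C), changing nothing else. The reasoning starts from the signal.

1. Turbidity reports total DNA synthesis, whether true or false.
2. True amplification requires F1c and B1c to fold back onto complements in their own strands.
3. Calculated Tm describes two separate strands. In kelvin, Tm = ΔH°/(ΔS° + R ln(C/4)), where C is their total concentration in an equal mixture.
4. A tethered complement has a much higher effective concentration, so a stem rated well below 65°C can probably still fold.
5. False synthesis can start from FIP and BIP, the longest and most abundant primers. Surplus bases on either may encourage misfolding and interaction.

Trimming both can therefore delay blanks while preserving or improving speed, until stems near 10 nt slow the reaction. This argument cannot locate the optimum, and experimental support is narrow. Run every pair with replicate positives and blanks for 90 minutes, rank by worst blank, and keep the fastest of the cleanest. Then verify sensitivity in fillet extract.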